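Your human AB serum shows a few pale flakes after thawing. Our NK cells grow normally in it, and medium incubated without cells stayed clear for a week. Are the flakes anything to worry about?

No, a few pale flakes are normal in thawed human AB serum. They are usually fibrin or lipoproteins that come out of solution during freezing and thawing. With normal NK growth and cell-free medium that stayed clear for a week, you can keep using the bottle.

You can leave the flakes in, but if they interfere with counting or flow cytometry, they are easy to remove:

1. Let them settle, or spin the serum in sterile tubes at about 400 g for five minutes.
2. Add the supernatant to your medium.
3. If you want it clearer, pass the complete medium through a 0.2 micron PES filter before adding cytokines. Neat serum tends to clog filters.

To get fewer flakes next time, thaw the bottle overnight in the refrigerator, finish at room temperature, and swirl gently to mix. Freeze single-use aliquots at -20°C or below, since repeated thawing and long spells at 37°C both encourage precipitation. Heat inactivation does too, so if your protocol calls for it, keep it to 30 minutes at 56°C.

Under the microscope, fine precipitate can look like tiny jiggling dots and is easily mistaken for bacteria. You would only need to set a bottle aside if cell-free medium made from it became progressively cloudy or turned yellow.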